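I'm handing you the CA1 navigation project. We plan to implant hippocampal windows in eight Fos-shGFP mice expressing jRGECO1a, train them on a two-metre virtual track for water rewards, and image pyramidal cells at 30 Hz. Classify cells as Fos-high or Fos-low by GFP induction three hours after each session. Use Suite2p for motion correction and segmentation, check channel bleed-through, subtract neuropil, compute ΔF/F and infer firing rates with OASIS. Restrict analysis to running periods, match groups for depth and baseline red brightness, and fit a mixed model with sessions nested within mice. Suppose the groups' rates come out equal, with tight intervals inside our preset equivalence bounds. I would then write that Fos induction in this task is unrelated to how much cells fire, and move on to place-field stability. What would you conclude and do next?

The weight this result can bear depends on what each reporter registers. Short-lived GFP rises and decays over a few hours, so reading it at three hours should capture induction reasonably well. Green contamination of the red signal is covered by your bleed-through check, while neuropil subtraction and matching for depth and brightness address the main optical differences. None of these seems likely to manufacture equality.

The harder problem is the conversion from spikes to fluorescence. As rough figures, CA1 pyramidal cells average around one spike per second during running, mixing isolated spikes with bursts whose spikes are five to ten milliseconds apart. A frame lasts 33 milliseconds, and jRGECO1a decays over several hundred, so a burst appears as one transient whose size must stand in for spike count. That relationship is nonlinear. Isolated spikes often disappear into noise in vivo, short bursts register disproportionately well, and intense firing approaches saturation. OASIS assumes linear summation and cannot recover spikes that left no detectable signal.

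For illustration, take two cells that each produce ten four-spike bursts per minute, with one adding ten isolated spikes and the other sixty. Their true rates differ twofold, yet their inferred rates could be similar. Because Fos induction may be linked to bursting and calcium handling, this error need not cancel between groups, and tight intervals would not reveal it. Your running filter also excludes firing during reward consumption and rest, which Fos could integrate.

I am fairly confident that the proposed sentence risks excluding a relationship you could have missed, although I cannot say that one exists. I would make two changes. First, I would report that Fos-high and Fos-low cells had equivalent calcium-inferred activity during running. Second, before making any claim about firing itself, I would obtain targeted juxtacellular recordings with simultaneous imaging from both groups, covering running and pauses. The place-field stability analysis can proceed meanwhile, provided we do not treat firing rate as an eliminated explanation.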